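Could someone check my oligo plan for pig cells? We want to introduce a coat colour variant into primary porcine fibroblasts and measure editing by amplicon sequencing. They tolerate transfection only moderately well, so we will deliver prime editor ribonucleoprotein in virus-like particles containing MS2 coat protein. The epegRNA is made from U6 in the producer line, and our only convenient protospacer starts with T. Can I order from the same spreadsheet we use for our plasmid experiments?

Most such spreadsheets put a G in front of a T-starting spacer to help U6, and the resulting 21-mer can be a poor choice for particles. At some targets, expect only a third to a fifth of the editing you could have had. An epegRNA binds Cas9 less tightly than an ordinary guide and tends to be limiting. The overhanging G probably weakens loading further, and your fibroblasts will make no new editor or guide to compensate.

Keeping the spacer at 20 nucleotides is the main thing, so proceed like this.

1. Copy the 20 bases directly upstream of the PAM, keeping the T. A protospacer already starting with G would also go in unchanged.
2. Ideally, order a second design consisting of G followed by positions 2–20.
3. Inspect the finished constructs to make sure neither the overhang nor the backbone supplies another G.
4. If possible, encode nearby silent changes to evade mismatch repair. Put a single MS2 hairpin in scaffold stem-loop 2, since more can lower editing.
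5. Make and concentrate both designs side by side, with the 21-mer as a comparator.
6. Treat replicate wells across a range of matched particle doses and sequence about three days later.
7. Calculate efficiency as correctly edited reads without indels divided by all aligned reads. Choose using doses below the plateau, where differences remain visible.

If all the designs edit poorly, transfect cells with guide plasmid or editor plasmid one day before adding particles. Rescue by guide alone points to a guide shortage. You can check loading by RT-qPCR with primers spanning the spacer and 3′ extension, normalized to particle number from a capsid ELISA.

Support for this spacer advice comes from only a few targets in cultured cells. Starting bases may not all be transcribed equally well, and neither 20-mer is guaranteed to win, so let your pig cells decide.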